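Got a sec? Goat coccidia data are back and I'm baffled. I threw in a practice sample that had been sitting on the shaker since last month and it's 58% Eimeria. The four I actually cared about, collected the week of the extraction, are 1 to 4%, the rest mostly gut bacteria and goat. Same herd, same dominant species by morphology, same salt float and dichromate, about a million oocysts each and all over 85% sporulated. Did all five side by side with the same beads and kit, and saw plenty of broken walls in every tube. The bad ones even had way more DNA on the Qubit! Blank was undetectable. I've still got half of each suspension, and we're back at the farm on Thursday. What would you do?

I'd put the remaining suspensions back on the shaker in 2% dichromate at about 21°C until five weeks after collection. Most likely, the practice sample's extra weeks degraded the bacterial and goat DNA while the oocysts protected their own. The fresh samples still carried all that, hence the higher Qubit readings (a million sporulated oocysts hold only about 0.5 µg). Your broken walls and clean blank argue against poor lysis or kit contamination.

The best timing is uncertain for goat species, so extract small aliquots weekly and proceed when Eimeria nuclear copies per nanogram level off by qPCR. Avoid freezing, which should halt the decay.

Bleach is worth adding, but may not replace the wait. Before Thursday, split a portion of one suspension and bleach only one half. Wash out all the dichromate first, then give it 10 to 15 minutes on ice in about 2% sodium hypochlorite. Dilute, pellet, refloat and wash three times in sterile water. Count intact oocysts before beating, since losses are easy to miss. Compare both extracts with the practice DNA by Eimeria and bacterial 16S qPCR, or by shallow sequencing. You want a much higher parasite share, and should expect far less total DNA, so plan on a low-input library.

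If bleach alone matches the practice sample, treat the rest now. Otherwise, bleach after ageing. If that only partly helps, add a DNase step on the intact oocysts, inactivating it before lysis.

On Thursday, collect extra from the heaviest shedders, ideally the same animals, aiming for several million oocysts each to cover cleaning losses. Sieve well, float twice, allow for the same ageing and keep a sporulated reserve at 4°C.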